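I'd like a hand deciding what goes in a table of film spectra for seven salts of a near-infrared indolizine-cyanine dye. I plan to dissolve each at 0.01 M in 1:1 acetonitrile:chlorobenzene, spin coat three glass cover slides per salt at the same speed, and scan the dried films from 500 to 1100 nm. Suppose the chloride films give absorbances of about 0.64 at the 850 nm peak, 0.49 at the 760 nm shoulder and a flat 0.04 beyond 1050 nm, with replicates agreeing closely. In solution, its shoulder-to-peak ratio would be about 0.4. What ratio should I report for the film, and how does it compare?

A transmission scan records everything that removes light from the beam, so the dye's bands sit on top of any losses from the slide. Could the glass be contributing to the shoulder or peak? A thin cover slide absorbs negligibly from 500 to 1100 nm and has no bands that could mimic either feature. It mainly reflects about 8% of the light, giving a nearly flat apparent absorbance of roughly 0.04, just as you see beyond 1050 nm.

Subtracting that baseline gives (0.49 − 0.04)/(0.64 − 0.04) = 0.45/0.60, so report a shoulder-to-peak ratio of 0.75. The uncorrected value is 0.77, so the correction hardly affects the comparison.

The film's ratio is about 1.9 times the solution value of 0.4. That stronger short-wavelength shoulder is consistent with H-type aggregation as the dye molecules pack together. For each salt, tabulate the peak and shoulder wavelengths, the baseline-corrected ratio as a mean and standard deviation across the three slides, and the solution ratio alongside.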